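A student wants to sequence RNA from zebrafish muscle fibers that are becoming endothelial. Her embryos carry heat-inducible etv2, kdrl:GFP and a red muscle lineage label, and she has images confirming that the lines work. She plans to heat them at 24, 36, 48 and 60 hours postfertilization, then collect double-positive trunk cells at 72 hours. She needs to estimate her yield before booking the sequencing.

**1. What yield should she expect?**

She should expect essentially no converted cells, although a single shock at 24 hours would give robust ectopic GFP. Etv2 normally peaks at specification and then falls. Repeated induction can erase the response, even from a reporter of its direct target. The protein fades about 8 hours after a shock, but the transcript lingers beyond 12, so her schedule approximates sustained exposure. Pooling more embryos will not fix this.

**2. How should she choose a schedule?**

She should start with one 30-minute shock at 38.5°C and vary the age to confirm the responsive window, roughly 22 to 30 hours in fast muscle. Next, she should measure Etv2 clearance and GFP onset. She should then compare one, two and four shocks, all starting at 24 hours and scored at 72, alongside equally heated siblings lacking inducible etv2. This pilot matters because the evidence on repetition is qualitative and covers one ubiquitously expressed factor at one spacing.

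Where feasible, she should add several days of continuous induction, with and without withdrawal, scoring early and mature markers. That becomes especially important if she moves to cultured human cells, which can convert while ETV2 stays on.

**3. What must she check before collecting?**

She should inspect native intersomitic vessels and look for cardiac edema. Lost native GFP suggests toxicity or loss of identity, and even one pulse may kill sprouts. Cell tracking, apoptosis staining and imaging after longer recovery help separate death from delay. Finally, she should confirm conversion by lineage label and perfusion. Only a minority of green fibers will join working vessels, and their survival depends on VEGF signaling. Her booking should rest on her own single-shock counts.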